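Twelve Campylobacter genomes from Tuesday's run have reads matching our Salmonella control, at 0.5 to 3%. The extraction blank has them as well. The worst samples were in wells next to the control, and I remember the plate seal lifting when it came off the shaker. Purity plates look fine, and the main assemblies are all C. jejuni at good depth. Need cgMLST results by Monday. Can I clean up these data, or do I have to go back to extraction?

You can very likely clean these up and make Monday. The lifted seal, the well pattern and the positive blank point to splashing during extraction, and Salmonella is distant enough from Campylobacter to separate easily.

Classify the reads with Kraken2 and remove Enterobacteriaceae pairs, keeping unclassified reads so you don't lose real Campylobacter sequence. Alternatively, map against the control and a C. jejuni reference together and discard pairs that prefer Salmonella. Reassemble and look for about 1.6 to 1.8 Mb, 30 to 31% GC and at least 95% of cgMLST loci called. Comparing profiles before and after filtering should show little or no change.

The bigger risk is that the same splash moved one C. jejuni into another, which neither filtering nor purity plates would reveal. Check the blank for Campylobacter reads, and run ConFindr or look for minor alleles recurring across core genes. Be especially wary of close matches between neighbouring wells.

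Report the samples that pass, noting the failed blank and the filtering, with a deviation signed off if your quality system requires it. Re-extract any with mixed alleles or poor locus recovery, since a new library from the same DNA would carry the contamination over. I'd subculture the worst few today so that fresh growth is ready if you need it.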